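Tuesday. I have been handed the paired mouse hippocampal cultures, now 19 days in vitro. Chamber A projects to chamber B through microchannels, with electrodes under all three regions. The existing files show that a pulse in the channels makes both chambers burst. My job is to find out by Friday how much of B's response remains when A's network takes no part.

I need A quiet, yet I need its axons to fire on command. My reflex would be TTX, but any that seeps into the channels will block the very sodium channels I am stimulating. I could lose around ninety percent of the responses and wrongly credit them to A. A counterflow calculation won't reassure me when the channels are packed with axons, and B's spontaneous firing could look fine throughout.

Blocking A's excitatory synapses avoids this, because conduction survives a little stray antagonist.

I'll record a baseline with 200 biphasic pulses (±800 mV, 260 µs per phase, 3 seconds apart) and repeat it after a sham exchange. Then A gets CPP and CNQX, both at 50 µM, with B filled 2 mm higher. After 20 minutes I'll rerun the train and tally spikes from 10 to 300 ms on each side.

I want A's bursts gone and B still responding, although some antidromic and intrinsic spikes may linger in A. The recipe rests on little evidence, so I'll try one device first.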